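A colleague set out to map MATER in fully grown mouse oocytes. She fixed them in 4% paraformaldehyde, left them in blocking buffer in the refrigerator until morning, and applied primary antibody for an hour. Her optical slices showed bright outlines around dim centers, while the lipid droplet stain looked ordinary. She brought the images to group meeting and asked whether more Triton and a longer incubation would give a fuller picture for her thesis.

The step to change is the night in blocking buffer. MATER is associated with cytoplasmic lattices, and after paraformaldehyde fixation a delay alone can leave it looking cortical. Movement of incompletely fixed protein is the likely, though unproven, explanation. Her short primary came too late, and lengthening it would only add time. The outline also persists at Triton concentrations up to 5%. Lipid droplets are comparatively insensitive, so their appearance settles nothing.

She should start again with fresh oocytes, allowing half an hour for fixation and, after rinsing, half an hour in 0.5% Triton. Three five-minute blocking washes should lead straight into one hour of primary at room temperature. If she needs to go home, she can then leave the cells in cold buffer and apply the secondary next morning.

Experience elsewhere is mixed, so she should run part of the batch on her old schedule. For both groups, she should divide average cortical signal by average non-nuclear interior signal at the equator, avoiding saturation. A value near one that rises with overnight blocking would implicate the delay. Any remaining outline needs confirmation in sections before entering her thesis.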